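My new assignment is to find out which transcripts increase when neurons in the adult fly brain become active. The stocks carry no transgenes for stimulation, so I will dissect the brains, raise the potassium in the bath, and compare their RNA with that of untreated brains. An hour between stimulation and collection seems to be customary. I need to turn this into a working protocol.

A quick one-hour experiment would misrepresent the response as small and mostly about stress. Heat-shock genes would crowd the list, hr38 would be up only two- or threefold, and sr would hardly move. The custom works for light- or heat-driven firing, but gene induction by KCl lags behind those stimuli.

My protocol will therefore specify 90 minutes of uninterrupted exposure, followed directly by lysis. The bath will contain 85–90 mM KCl, with an equal molar cut in NaCl to offset the added salt. I need one control held in normal saline for those 90 minutes and another lysed straight after dissection, so that I can distinguish potassium effects from incubation effects. I will screen the RNA for hr38 first, asking whether its cycle shift, log2(fold change), clearly exceeds the variation among replicates.

The best time is not firmly established and might be later still. Given enough brains, I will try 60, 90 and 120 minutes and keep the first at which markers are clear and stress genes no longer dominate. Interesting hits will need confirmation with another stimulus.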